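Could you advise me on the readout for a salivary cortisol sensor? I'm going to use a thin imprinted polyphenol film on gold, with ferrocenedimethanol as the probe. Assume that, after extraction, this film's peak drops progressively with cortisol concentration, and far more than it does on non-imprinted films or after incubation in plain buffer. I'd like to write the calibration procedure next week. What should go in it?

Write it around ferrocenedimethanol. You would need a different probe if your film blocked this one only while the template was still in place, leaving little response to rebinding. Your extracted film gives a concentration-dependent drop that clearly exceeds both the non-imprinted and buffer-only responses, so the choice is already justified.

For each standard, record the extracted electrode's peak as I₀, incubate, rinse and record the new peak as I. Calculate S = (I₀ − I)/I₀, and build your curve of S against log cortisol concentration as planned.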